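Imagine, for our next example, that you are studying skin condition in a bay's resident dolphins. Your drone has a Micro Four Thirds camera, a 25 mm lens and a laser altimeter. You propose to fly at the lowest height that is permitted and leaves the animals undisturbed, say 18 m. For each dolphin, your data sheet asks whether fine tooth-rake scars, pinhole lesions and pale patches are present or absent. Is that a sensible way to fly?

Yes, it is. Some of you will want to send the drone higher, and if we were using this equipment to get the lengths of straight, stationary dolphins, you would be right. Those lengths are more repeatable from 40–50 m than from down around 16 m, despite the smaller image of the animal.

But look at what goes on the data sheet. A mark is either there or it isn't. Nobody converts pixels into centimetres, so the precision of a length never enters the result. What limits you is whether a thin scar covers enough pixels to be seen. Go from 18 m to 45 m, and a mark five pixels wide shrinks to two. You would begin to miss the very things you came to record.

So focus carefully, use a fast shutter, approach from a direction that keeps glare off the back, and shoot while the skin is clear of the water, watching the animals' behaviour as you always would. For this survey, we stay at 18 m.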